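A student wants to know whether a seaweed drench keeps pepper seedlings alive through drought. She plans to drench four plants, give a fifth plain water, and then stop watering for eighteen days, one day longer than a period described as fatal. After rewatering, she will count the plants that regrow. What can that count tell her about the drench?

Let each untreated plant survive independently with probability s. All n die with probability (1 − s)^n. Setting this to 0.05 gives the upper confidence limit s = 1 − 0.05^(1/n). A "fatal" period based on one plant thus permits 95% survival, and another dry day guarantees nothing.

If s is 0.5 and the drench is useless, her control dies half the time, while two or more drenched plants live with probability 11/16. Chance alone therefore mimics protection about a third of the time.

Until s is measured, she should assume some controls will live and randomize equal groups, about 26 each to distinguish 90% from 50%.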